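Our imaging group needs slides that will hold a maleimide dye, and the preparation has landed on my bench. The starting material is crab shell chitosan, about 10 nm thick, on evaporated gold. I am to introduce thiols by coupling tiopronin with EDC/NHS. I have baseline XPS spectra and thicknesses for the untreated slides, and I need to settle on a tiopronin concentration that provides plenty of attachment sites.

Normally I would increase the reagent until sulfur peaked, but here that could reward destroying the film. Nothing anchors this chitosan covalently, and spare tiopronin may take over the gold. Sulfur bound there would give the dye no free thiol.

So my first question at each concentration is whether I still have a whole coating. I will try 0.4–20 mg/mL at a final pH of about 6.5, beside slides given just buffer, just activators or just tiopronin. If ellipsometry puts a film below the buffer slide, it is out, and a growing Au 4f signal will corroborate the loss. I must not wait for thiolate at 162 eV, since damage precedes it, although finding it also means rejection.

Then I can score what remains by total sulfur times its 164 eV fraction, keep the least concentrated treatment on the plateau, and check that film and thiol survive soaking in imaging buffer.

The displacement picture rests on limited evidence, and tiopronin may have its own threshold. This series will locate it.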